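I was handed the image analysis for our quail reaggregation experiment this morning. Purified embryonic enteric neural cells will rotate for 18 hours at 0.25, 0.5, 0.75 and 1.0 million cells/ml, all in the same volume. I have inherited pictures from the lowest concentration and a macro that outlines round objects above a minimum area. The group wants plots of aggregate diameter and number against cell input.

That minimum area worries me most. It would be safe if aggregates always stopped growing at one size, but I should expect similar diameters only in the lower two conditions, then a decline. The macro could discard the small aggregates and flatten both plots.

I will pilot the extremes, choose the optics on the densest sample, beginning at 20× phase contrast, and then freeze the inclusion rules. Small and loose clusters get their own tally. The sparsest sample determines how many fields I need to reach 50 aggregates, and totals must come from tiling whole samples.

Because there is hardly any division, I can check my counts. Assuming equal packing, the number ratio equals the input ratio, times the ratio of fractions incorporated, divided by the ratio of mean cubed diameters. Four times the input with diameters a tenth smaller would mean about 5.5 times the aggregates at equal incorporation. If size drops without that extra rise, I will look for dead or free cells.

The evidence for this pattern is slim, so I want to see it in separate preparations.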